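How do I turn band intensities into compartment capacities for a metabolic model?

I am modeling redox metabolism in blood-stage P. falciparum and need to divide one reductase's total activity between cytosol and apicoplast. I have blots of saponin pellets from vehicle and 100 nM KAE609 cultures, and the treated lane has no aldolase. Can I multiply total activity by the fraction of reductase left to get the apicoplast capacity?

That could overstate it. Cytosolic enzymes can linger at 100 nM after aldolase has gone, whereas 1 µM can release them while sparing apicoplast signal.

Rerun with 0, 100 nM and 1 µM for 2 h, using synchronized trophozoites (30–34 h), normal-sodium medium and 0.05% saponin validated for drug-dependent aldolase release. Leftover aldolase means checking stage and saponin before escalating. Divide reductase/EXP2 at 1 µM by reductase/EXP2 in vehicle, with EXP2 as your membrane loading control. Only one enzyme underpins this dose, so confirm that retention levels off before modeling it.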